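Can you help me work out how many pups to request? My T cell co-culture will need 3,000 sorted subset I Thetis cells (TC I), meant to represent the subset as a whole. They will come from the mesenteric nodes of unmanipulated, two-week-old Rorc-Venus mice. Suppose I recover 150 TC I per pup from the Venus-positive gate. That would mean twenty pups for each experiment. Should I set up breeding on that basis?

Venus-positive cells make up only about 50–60% of the TC I in these nodes, and the rest are TC I with no reporter signal. Your sort would send nearly half the subset to waste, and your T cells would meet only the reporter-positive part. Switching to RORγt-Cre labelling would still miss most of the discarded cells.

Sort on surface markers instead. Take live singlets that lack TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 and Ly6C and are not Siglec-F-high. Collect all the MHCII-high, NCAM1-positive cells among them, noting their Venus split for your records. I would also require CD45, so that NCAM1-bearing neural or stromal cells stay out of your wells.

The number of pups is then 3,000 divided by the recovery per pup from that gate, rounded up. Your supposed yield would suggest roughly 250–300 cells each, or ten to twelve pups, but the percentage is not a fixed conversion. Do one small sort with the full gate, and size the breeding from what you actually collect.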